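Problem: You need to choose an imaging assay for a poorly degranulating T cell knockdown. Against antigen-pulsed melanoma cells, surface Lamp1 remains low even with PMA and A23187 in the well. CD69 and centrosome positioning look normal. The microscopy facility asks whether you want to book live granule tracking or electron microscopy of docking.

Action: Postpone both. These drugs bypass TCR signalling, yet strong secretion still requires integrin-mediated attachment, which can fail despite normal CD69 and centrosomes. Subtract drugs-only Lamp1 from Lamp1 with drugs plus targets. If the knockdown selectively loses that increment, suspect contact. Count the fraction of T cells bound to targets by flow, then examine ICAM-1 adhesion and pulling on DNA tension probes. Book granule imaging once these prove intact. Findings differ between laboratories, so check whether blocking LFA-1 removes the increment in your control cells.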